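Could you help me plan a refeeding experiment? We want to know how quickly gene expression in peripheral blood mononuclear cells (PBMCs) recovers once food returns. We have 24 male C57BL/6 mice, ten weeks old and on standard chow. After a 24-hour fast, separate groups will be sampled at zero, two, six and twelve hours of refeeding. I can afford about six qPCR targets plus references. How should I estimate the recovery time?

You can only time recovery in genes that the fast has moved, so the panel matters most.

1. Measure Srebf1, Insig1 and Scd1. Falling insulin represses this SREBP-1 pathway, so all three should be low when refeeding begins. Avoid timing the decay of the PPARα targets used in human PBMCs. In mice fasted for 24 hours, Cpt1a and Slc25a20 have no clear peak to decay from, and Plin2 is below baseline. You could mistake that for instant recovery.

2. Run a fed versus fasted pilot. The evidence is narrow and findings elsewhere are mixed, so establish the direction and size of each change in your colony. Check that fed expression sits well above the detection limit. Test any extra markers here too, since liver responses may not appear in PBMCs.

3. Collect a properly fed baseline two hours after lights-on. About a week later, end the same animals' fast at that hour. Include fed controls at the later collection times to account for daily rhythms.

4. Confirm the fast before returning food. Look for reduced glucose and insulin, blood β-hydroxybutyrate around 1 mM and weight loss of roughly 13%.

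5. Calculate ΔCt as target Ct minus mean reference Ct. Subtract each animal's fed ΔCt to obtain ΔΔCt, then plot 2^(−ΔΔCt) against refeeding time. The zero-hour group should lie below one. Judge whole groups, because mice that start low tend to drop less.

6. If the physiology and the panel both confirm fasting, keep the samples even if Cpt1a is flat or Plin2 is reduced. If only the physiology changes, investigate baseline feeding, assay sensitivity and cell composition before going further.

7. Report the interval in which each gene returns to fed levels, if it does. Bulk measurements cannot tell you whether this reflects regulation within cells or a changing mixture of cells.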